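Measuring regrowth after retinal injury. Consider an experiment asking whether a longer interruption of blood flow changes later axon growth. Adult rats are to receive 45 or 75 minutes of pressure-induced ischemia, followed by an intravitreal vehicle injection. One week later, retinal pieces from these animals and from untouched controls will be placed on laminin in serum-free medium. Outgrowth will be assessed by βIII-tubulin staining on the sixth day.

In this preparation, βIII-tubulin labels some glia as well as axons. Glial outgrowth increases after ischemia and injection, and a typical explant is surrounded by dozens of cells positive for both tubulin and GFAP. Untouched tissue produces a handful. Total stained area can thus exaggerate regeneration, although the extent is unknown and real axon growth may increase at the same time.

The appropriate measurement is a fiber count. Stain for βIII-tubulin, GFAP and nuclei, and conceal the group labels. Inspect the entire circumference, counting each tubulin-positive, GFAP-negative fiber that passes 200 µm from the explant edge. Axons frequently use glial processes as a path, so they must be traced individually. Deleting all GFAP-positive pixels would remove them. The method has a record of practical use, but no side-by-side test against area underlies this recommendation.

Ischemia probably drives the glial response, though puncture and injection remain possible causes. The design therefore needs a punctured, injected sham group, stained in the same way. Compare each duration of ischemia with the sham by axon count, and report glial outgrowth and double-positive cells as separate outcomes.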